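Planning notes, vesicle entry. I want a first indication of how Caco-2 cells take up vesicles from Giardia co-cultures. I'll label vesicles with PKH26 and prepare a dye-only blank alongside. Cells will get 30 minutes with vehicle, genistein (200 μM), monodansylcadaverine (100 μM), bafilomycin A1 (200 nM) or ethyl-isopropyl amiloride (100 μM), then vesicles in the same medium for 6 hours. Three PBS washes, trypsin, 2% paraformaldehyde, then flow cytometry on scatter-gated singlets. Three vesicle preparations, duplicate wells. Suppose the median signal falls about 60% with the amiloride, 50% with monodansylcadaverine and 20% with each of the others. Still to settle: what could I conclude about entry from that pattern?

Let's first ask whether sick cells could produce this pattern, since they spend six and a half hours in fairly strong inhibitors. Caco-2 cells are robust, and these are conventional concentrations. Washing removes detached cells and scatter gating excludes much of the debris and many dying cells. To halve the median, injury would have to affect a large share of the cells that remain attached and look normal. Death is therefore an unlikely main explanation, though we can check cell recovery and scatter, particularly with the amiloride.

Next, are we measuring internalised vesicles? PKH26 can form particles of its own, but our dye-only blank gauges that contribution. Three washes and trypsin should remove much of the surface-bound material. Provided the blank is low, the signal is a reasonable measure of uptake.

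Finally, the drugs overlap in their effects. The amiloride alters intracellular pH and actin behaviour, and monodansylcadaverine isn't perfectly selective for clathrin. That prevents us from treating 60% and 50% as separate shares of entry, but it still allows a first ranking.

We could conclude that uptake is largely endocytic, with macropinocytosis and clathrin-mediated endocytosis as the leading candidate routes. The 20% reductions suggest less dependence on genistein-sensitive caveolar or raft uptake and on endosomal acidification. That conclusion applies to the co-culture vesicle population as a whole, and the plan is adequate for the first indication we want.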